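Read hastily, a size-exclusion trace can turn six subunits into four. A compact or dissociating hexamer may elute where a tetramer is expected, and a shape-independent mass measurement is needed to correct the assignment. One position can belong to several species, and expectation usually picks the name.

Consider a worked case.

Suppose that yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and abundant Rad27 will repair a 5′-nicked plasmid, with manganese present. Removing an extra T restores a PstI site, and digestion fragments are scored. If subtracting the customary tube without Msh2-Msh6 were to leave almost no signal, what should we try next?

Here fragment length does the naming, so first ask what else gives that length. PstI nicks the insertion-free strand of unrepaired sites, and a nearby Mlh1-Pms1 nick in the other strand finishes the break without synthesis. Switching to a blank without Mlh1-Pms1 would credit these breaks to repair.

Better sizing won't help here, but testing the need for synthesis will. Subtract a tube lacking only polymerase, with Msh2-Msh6 and the other nicking factors intact. Abandon the original subtraction: without Msh2-Msh6, polymerase δ can restore more sites by strand displacement, making background too high. To establish mispair dependence, substitute Msh2-Msh6(F337A). It binds mispairs poorly yet still suppresses displacement, so mispair-directed repair should vanish.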